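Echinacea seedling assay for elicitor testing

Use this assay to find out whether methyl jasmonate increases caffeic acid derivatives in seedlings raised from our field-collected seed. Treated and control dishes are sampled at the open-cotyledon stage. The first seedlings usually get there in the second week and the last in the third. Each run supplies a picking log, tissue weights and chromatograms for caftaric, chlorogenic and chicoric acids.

1. Define two collection periods from a preliminary sowing of roughly 200 seeds. A shared growth stage does not guarantee shared chemistry, and quick and slow seedlings may respond differently.
2. Harvest seedlings as they qualify, keeping each dish's periods apart through freeze-drying, weighing and extraction. Otherwise, an elicitor that only delays development could seem to induce any compound that slow seedlings hold more of.
3. Test treatment, period and their interaction for each acid, adding dish as a random effect because it supplies both samples. Judge induction within periods, so that one group cannot dilute the other's response.
4. Report each group's share of dry mass. Obtain dish averages by multiplying each concentration by its share and adding the products. Repeat with the control shares, because any gain that disappears came from the changed mixture.
5. Review the first run before continuing to split samples. The supporting evidence is sparse and concerns salted melon sprouts. If both echinacea groups have similar profiles and responses, one sample per dish will do.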